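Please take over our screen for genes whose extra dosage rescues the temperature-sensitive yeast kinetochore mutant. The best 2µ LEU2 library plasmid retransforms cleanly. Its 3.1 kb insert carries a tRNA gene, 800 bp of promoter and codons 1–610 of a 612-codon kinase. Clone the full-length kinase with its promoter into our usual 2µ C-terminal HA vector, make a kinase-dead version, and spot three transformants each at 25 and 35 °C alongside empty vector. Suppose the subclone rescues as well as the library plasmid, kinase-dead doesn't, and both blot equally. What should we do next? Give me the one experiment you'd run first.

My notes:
If the spots come out as described, the tRNA gene is no longer needed to explain rescue, since the subclone works without it. An inactive kinase that blots equally and fails also argues against the promoter titrating some DNA-binding factor. So far, catalytic activity matters.

Could the cells have changed under me during growth at 35 °C? Chromosomal suppressors would appear as scattered colonies, and should be just as frequent with empty vector. Clean retransformation and three agreeing transformants make that unlikely. Selection could also enrich cells with more 2µ copies, but the inactive construct has the same opportunity, and rescue through high copy number is what we were screening for anyway.

What bothers me is which proteins I will actually have tested. The library clone lacks the last two residues and its stop codon, so it presumably reads on into vector sequence. My subclone restores those residues, then attaches HA to them. Neither ends the way the native kinase does. A prenylation motif, a peroxisomal targeting signal or a terminal degron could be disabled by either change. Both plasmids might therefore make a mislocalised or stabilised kinase that reaches kinetochore substrates the normal protein never troubles. Their agreement cannot exclude this, and neither can the blot, which compares two tagged proteins. Most kinases tolerate such changes, so I think ordinary dosage rescue is still more likely, but that is the very claim the screen is meant to establish, and checking costs one small cloning step before any substrate hunting.

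First, then, I'll put the native stop codon back after codon 612, ahead of HA in the same vector, and spot three transformants at 25 and 35 °C beside the tagged clone, library plasmid and empty vector. If the untagged kinase rescues, we have a dosage suppressor. If it fails, rescue probably depends on an altered C-terminus, and I won't list the wild-type gene as a hit.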